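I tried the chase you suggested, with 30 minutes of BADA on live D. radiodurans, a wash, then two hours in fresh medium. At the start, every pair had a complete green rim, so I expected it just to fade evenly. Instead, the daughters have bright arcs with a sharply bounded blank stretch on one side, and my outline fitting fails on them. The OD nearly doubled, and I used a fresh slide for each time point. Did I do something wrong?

No, that's what a successful chase looks like. A 30-minute BADA pulse labels the outer wall of D. radiodurans but leaves septa essentially dark, so each green rim hid an unlabeled cross wall. That septum expands and becomes outer surface as the cells separate, giving the blank stretch, while the old outer wall keeps its BADA. The near doubling in OD fits that.

The fitting fails because BADA marks only part of the boundary. Add Nile Red at about 1 to 5 µg/mL to each sample for ten minutes, then image it at 561 nm, separately from BADA. Starting pairs should show a red-only septum. Include a Nile Red-only control, since it can appear in the green channel.

Fit outlines on the red image, then measure bright and blank lengths along them in green. Sampling every 20 to 30 minutes should catch the gaps emerging. For your existing images, try fitting ellipses to the arcs alone.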